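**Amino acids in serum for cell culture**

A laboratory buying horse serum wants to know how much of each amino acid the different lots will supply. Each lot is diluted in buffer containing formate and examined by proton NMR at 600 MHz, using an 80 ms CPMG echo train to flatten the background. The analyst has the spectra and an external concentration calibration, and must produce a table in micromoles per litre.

Most analysts would convert peak areas to concentrations, allow for dilution and stop. That can miss a third of the phenylalanine, because CPMG suppresses signal from molecules bound to protein. When exchange is fast, however, the remaining peak broadens in step with the loss.

Fit the full width at half maximum, in Hz, of one resolved line per amino acid in every lot. Do likewise for formate, which does not bind and therefore tracks shimming. Repeat with well-shimmed protein-free standards, keeping buffer, temperature and apodization the same. Then calculate:

Excess = (metabolite width in serum − standard width) − (formate width in serum − standard formate width)

Estimated total = visible concentration × (1 + 0.567 × excess)

Thus an excess of 0.60 Hz raises 50 µM to 67 µM.

The slope is empirical, comes from one spectrometer, and needs recalibration at other fields or echo times. Verify it against a few methanol-extracted aliquots, expecting agreement within roughly 10%. Branched-chain amino acids may remain low, and a vanished tryptophan peak cannot be recovered.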